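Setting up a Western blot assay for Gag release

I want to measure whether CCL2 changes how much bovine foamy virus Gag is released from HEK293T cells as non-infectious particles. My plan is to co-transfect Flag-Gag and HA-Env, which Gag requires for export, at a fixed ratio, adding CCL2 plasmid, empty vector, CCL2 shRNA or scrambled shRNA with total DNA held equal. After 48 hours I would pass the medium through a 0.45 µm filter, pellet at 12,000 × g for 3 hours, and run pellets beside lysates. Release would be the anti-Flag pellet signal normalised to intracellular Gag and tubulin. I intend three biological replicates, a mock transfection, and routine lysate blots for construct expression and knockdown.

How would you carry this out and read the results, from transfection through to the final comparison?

Our blot responds to any Flag-Gag that passes the filter and pellets, so let's ask what could add to or hide that signal. Env buds by itself, but those particles carry no Flag. To mislead us, CCL2 would have to substantially change the Env available to Gag. At a fixed plasmid ratio we have little reason to expect that, and an HA reprobe will show it.

Without budding, we could still recover some Gag from damaged cells or vesicles. That should be minor in healthy, filtered cultures, and a Gag-without-Env well measures it, which the mock cannot.

Could the modest spin miss particles? At roughly 500 S, they would travel several centimetres in three hours at 12,000 × g, enough in microcentrifuge tubes.

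So we can proceed as planned. We transfect equally seeded wells, include the Env-free well, and check cell health at 48 hours. We clear and filter equal volumes, spin them cold in identical small tubes, and dissolve each probably invisible pellet in the same volume of sample buffer. We run these beside a fixed fraction of each lysate, probe Flag within the linear range, and confirm Env, CCL2 expression and knockdown. For each well we divide pellet Gag by tubulin-corrected cellular Gag, then compare CCL2 with empty vector and shRNA with scrambled. With little Gag in the Env-free pellet, a lower ratio means reduced release and a higher one means increased release. An opposite shift on knockdown strengthens the conclusion, although low endogenous CCL2 could leave that arm flat.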